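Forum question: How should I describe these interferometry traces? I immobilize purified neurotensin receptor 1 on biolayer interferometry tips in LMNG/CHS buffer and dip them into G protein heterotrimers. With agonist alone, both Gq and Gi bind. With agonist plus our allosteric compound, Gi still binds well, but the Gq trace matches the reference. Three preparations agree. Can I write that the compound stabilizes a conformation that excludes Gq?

Best answer: You need to see the same loss in lipid first. A receptor in detergent can lose one partner under one ligand condition while its other interactions look healthy, and CHS does not guarantee protection. Measuring binding on a tip leaves that risk in place. Your three preparations and your Gi control all sat in micelles, so they cannot rule it out.

Reconstitute some of the same receptor into nanodiscs, and use empty discs on the reference tips. Measure Gq and Gi with no ligand, agonist, compound and both, at saturating concentrations. Judge each trace against the ligand-free nanodisc trace.

If Gq binds with both ligands present, its exclusion depended on the environment. If it still fails, measure IP1 in cells, including the combination. A loss in both settings supports selectivity directed by your compound.

Direct evidence for this detergent effect is narrow and its mechanism is unsettled, so your interpretation may prove right. Meanwhile, write: "In LMNG/CHS, Gq binding was undetectable with both ligands. This may reflect the absence of a bilayer and requires testing in lipid."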